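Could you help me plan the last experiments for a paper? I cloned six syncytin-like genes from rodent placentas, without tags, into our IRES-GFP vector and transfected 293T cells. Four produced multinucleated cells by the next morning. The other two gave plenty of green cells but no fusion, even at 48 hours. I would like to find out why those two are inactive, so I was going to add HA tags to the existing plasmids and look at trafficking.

First find out whether they are inactive. A downstream IRES-GFP can make a weak fusogen score as negative even though its sequence is unchanged. GFP is translated independently, so green cells do not show that enough fusogen was made. Adding HA could introduce a second problem, since tags can disturb protein levels or location.

1. Move all six untagged coding sequences into one backbone, each alone on its transcript. Base your activity calls on these plasmids.
2. Transfect them beside the originals, empty vector and a known fusogen. Check delivery with a GFP plasmid in parallel wells.
3. Stain nuclei and F-actin at 18 and 48 hours, and score syncytium frequency and size.
4. If a gene reproducibly works only without the cassette, report it as fusogenic with construct-dependent detection.
5. If both formats fail while the control works, report no detectable fusion under these conditions, then examine expression and surface delivery.

The evidence for this cassette effect is limited and its cause is unknown. Your paired wells will show whether it affects these genes.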